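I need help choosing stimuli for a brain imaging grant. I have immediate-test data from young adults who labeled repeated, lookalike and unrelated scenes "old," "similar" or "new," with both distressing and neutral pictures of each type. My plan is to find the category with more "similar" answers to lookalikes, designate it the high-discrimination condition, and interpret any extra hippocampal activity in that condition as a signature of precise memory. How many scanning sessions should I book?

Hold the booking until you have checked that condition label, because your whole interpretation depends on it. When young adults are tested immediately on scenes, scoring "similar" answers puts distressing pictures ahead, while scoring "new" answers puts neutral pictures ahead. Which one tracks precise memory is still unresolved. Swapping scores could therefore flip the sign of your high-minus-low brain contrast.

Use the data you have. With P as a response proportion, calculate P(similar | lookalike) − P(similar | unrelated) and P(new | lookalike) − P(new | repeat) for each person and category. Put both in the grant, with the full response proportions and recognition, P(old | repeat) − P(old | unrelated).

If both select the same category, keep your label and size the imaging study around that contrast. If they split, as you should expect, say that the behavioral ranking depends on scoring. Your first follow-up to try is a forced choice between each studied scene and its own lookalike, in new volunteers. Budget for that before scanning, and meanwhile call the conditions simply "distressing" and "neutral."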